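Dear student,

When are two equal doses unequal? Virologists match stocks by infectious units, yet a stock grown through successive cultures can perform worse than one made from cloned DNA. It probably carries defective particles that the count misses, and the strain gets the blame. A dose series and an independently prepared stock help to expose this.

Matching what is counted leaves everything else free to vary with the source. Keep that in mind as we turn to your plan.

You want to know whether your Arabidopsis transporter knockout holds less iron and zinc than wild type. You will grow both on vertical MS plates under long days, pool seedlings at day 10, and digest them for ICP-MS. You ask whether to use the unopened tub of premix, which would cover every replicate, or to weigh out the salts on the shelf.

The tub, like the virus stock, is defined by only some of its contents, and anything extra will be credited to your genotype. What the analogy cannot tell you is that commercial MS can contain citrate, a chelator absent from the standard formula, at 50 µM in one product. It can lower seedling iron and open a zinc gap between otherwise similar genotypes. If your knockout responds, you could mistake a conditional defect for a general one. Sharing a tub won't cancel that, because genotypes can respond unequally.

So weigh out the salts. Unlike the virologist, you can then add your suspect from a bottle. Split the batch, add 0, 50 or 100 µM citrate, and match all portions at pH 5.7. Grow both genotypes on each, in at least three replicates, and report any difference that needs citrate as conditional.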